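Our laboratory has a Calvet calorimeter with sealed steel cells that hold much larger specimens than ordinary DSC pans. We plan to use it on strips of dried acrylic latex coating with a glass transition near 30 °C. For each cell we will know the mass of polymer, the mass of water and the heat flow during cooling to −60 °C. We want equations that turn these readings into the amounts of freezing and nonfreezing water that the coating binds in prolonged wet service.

Begin with a mass balance. The cell's water, W, consists of free water F, freezing bound water B and nonfreezing water N:

W = F + B + N.

Only F and B release crystallization heat. They melt together but freeze separately, typically near −20 °C and between −40 and −50 °C, although larger specimens often nucleate warmer. With cooling peak heats Q and crystallization enthalpies h,

F = Q(free)/h(free) and B = Q(cold)/h(cold).

For dry mass m, total bound water per gram is (W − F)/m, and nonfreezing water is (W − F − B)/m.

Now consider what decides F. Water that has yet to enter the polymer freezes as free water, so these equations describe only what has been absorbed by the time of the scan. They represent prolonged wet service only if uptake is nearly complete, and that takes days. A bigger cell does nothing to speed it up. If you enclose dry strips with water and scan promptly, even with cycling, W − F can fall short by up to about half and B can vanish. The balance still closes, so the arithmetic gives no warning.

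The procedure follows from this:

1. Measure m for strips of uniform thickness and annealing history.
2. Immerse them in excess deionized water for a week before loading.
3. Weigh parallel strips daily. Without a plateau, your result applies only to that soak time.
4. Seal the wet strips in the cell, with W equal to their loaded mass minus m.
5. Heat, cool and heat between −60 and 60 °C, then integrate the next cooling. Small pans use 5 °C/min, but large cells need a slower, consistent rate.
6. Apply the equations and state h. Using 334 J/g, when water at −20 °C releases about 290 J/g, understates F and so exaggerates binding.

The one-week figure rests on limited experience with conventional DSC. Check (W − F)/m against weighed uptake, and prolong immersion before accepting B = 0.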